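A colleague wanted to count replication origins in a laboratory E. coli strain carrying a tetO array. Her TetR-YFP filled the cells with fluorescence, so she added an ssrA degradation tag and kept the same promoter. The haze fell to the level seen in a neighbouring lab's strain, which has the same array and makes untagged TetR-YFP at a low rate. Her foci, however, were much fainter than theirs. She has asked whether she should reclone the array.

Change the protein before touching the array. Matching the haze matches free TetR, but a protease that also takes bound TetR keeps reopening operators. This raises the apparent Kd by the factor 1 + kdeg/koff, which is large when degradation (kdeg) outpaces dissociation (koff). She should remove the ssrA tag, weaken the promoter and keep the lowest expression at which focus brightness nears its plateau. The evidence comes from LacI in yeast, so she should confirm the effect by comparing both proteins on her own array at equal haze.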